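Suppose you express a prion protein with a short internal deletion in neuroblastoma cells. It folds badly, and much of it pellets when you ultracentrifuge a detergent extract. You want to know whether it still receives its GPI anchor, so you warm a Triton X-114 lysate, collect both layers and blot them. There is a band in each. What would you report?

That pellet is your clue. Aggregated protein can remain aqueous even when anchored, presumably because its lipid is hidden. So unfold everything with 3 M guanidine before you separate any layers. Next you need the anchor-cleaving phospholipase PIPLC, which can fail even after dilution to 0.5 M guanidine. Let the partition do your cleanup: dilute, separate, remove the upper layer, and bring the lower one to twelve times its volume. Now digest, separate again, and look for enzyme-dependent departure from detergent. The evidence behind this recipe is narrow, so confirm cleavage of a known anchored protein.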